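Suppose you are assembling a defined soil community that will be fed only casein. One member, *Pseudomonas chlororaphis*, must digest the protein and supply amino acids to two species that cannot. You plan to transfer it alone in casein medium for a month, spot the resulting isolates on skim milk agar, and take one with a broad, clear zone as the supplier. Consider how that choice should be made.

**1. The candidates are passaged on protein but judged only by halos. Why does that matter?**

In *P. aeruginosa* PAO1, casein passage yields rpoS mutants that clear milk normally but feed themselves poorly, because they lack the aminopeptidase PaAP. They can make up roughly one isolate in four. Something similar may happen in *P. chlororaphis*.

**2. How would you find out?**

Patch about 90 late, halo-forming isolates onto ammonium-free M9 agar with 0.5% N-acetyl-L-glutamate and 0.5% sodium pyruvate, beside the ancestor and its rpoS null. PAO1 is read after 24 hours at 37°C, but use your strain's growth temperature. If the controls differ, set aside isolates with little or no growth, sequence rpoS in several, and test them on caseinate alone and at 1:99 with a cooperator. If the controls look alike, rely on sequencing and solitary growth.

**3. Must you know why such mutants spread before choosing?**

No. Whether or not saving on RpoS-controlled products explains their edge when rare, your supplier must work unaided. Choose an isolate with intact rpoS that grows well alone on casein.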